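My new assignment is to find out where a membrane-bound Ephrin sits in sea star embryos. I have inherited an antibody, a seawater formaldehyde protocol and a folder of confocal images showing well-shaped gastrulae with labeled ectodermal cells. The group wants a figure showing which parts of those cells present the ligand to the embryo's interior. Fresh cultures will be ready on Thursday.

I cannot settle this from the folder. In sea urchins, most Ephrin signal is on cytonemes, basal projections 0.1–0.2 µm across and up to 15 µm long. They vanish in routine formaldehyde or methanol, although the proper cells still label. Formaldehyde in PEM buffer retains them, probably by removing calcium and steadying the cytoskeleton during crosslinking. That knowledge is qualitative and rests on one ligand in one species, so I have to test it in sea stars.

First, I will mix fresh 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8, with and without 0.2% Triton X-100. These are customary concentrations and may need adjusting.

Second, I will concentrate live embryos and take off all the seawater I can, since its roughly 10 mM calcium would use up the EGTA.

Third, I will add at least 20 volumes of fixative and let the embryos settle for 20 minutes at room temperature. Siblings will go into the inherited fixative.

Fourth, I will wash gently in PBS and stain spares with phalloidin. I want the condition that leaves long basal threads and an intact blastocoel. A handsome outline under DIC tells me nothing about the threads.

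Fifth, I will block embryos from that condition and label Ephrin and actin together. I will take confocal sections with the ectoderm in profile, find its basal surface by DIC, and include at least 15 µm of the cavity.

Finally, I will check that any ligand-positive threads contain actin. Ventral ectoderm is Ephrin-negative in urchins, but I cannot assume that here, so I will also run a control without primary antibody. Live embryos expressing membrane GFP can show whether projections exist before fixation.

If Ephrin does lie on projections, my legend will state its location without claiming that signaling requires them.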